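The Ai65F reporter mouse is meant to map gene expression. Its cells should glow only after an enzyme, Flp, removes a genetic stop signal. Yet blood vessels in the gut, bladder and trachea glow without any Flp, for unknown reasons, and can end up wrongly on the map.

Movement researchers have their own off switch. To isolate unconscious learning, they occasionally tell people who are reaching under distorted visual feedback to stop compensating deliberately. Some deliberate aiming probably continues, and is counted as unconscious improvement.

These cases share a pattern, though hardly a mechanism: something is entered in the analysis as zero while it still contributes.

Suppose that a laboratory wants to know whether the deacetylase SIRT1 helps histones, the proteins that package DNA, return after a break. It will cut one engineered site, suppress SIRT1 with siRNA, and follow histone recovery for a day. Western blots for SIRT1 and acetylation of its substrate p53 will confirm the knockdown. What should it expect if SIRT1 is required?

Recovery might look normal even then. Like the stop signal and the spoken instruction, the siRNA is being trusted to switch something off. Here the remainder would hide an effect, making SIRT1 seem unnecessary. A knockdown that looks strong by both blots can leave substantial SIRT1 at the break, with recruitment only reduced or delayed, probably because one site needs so few molecules.

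The laboratory should therefore use chromatin immunoprecipitation to measure SIRT1 beside the cut, along with H4K16 acetylation, a mark it removes. Samples should cover the start and end of induction and 4, 16 and 24 hours afterwards, alongside cells given non-targeting siRNA. Normal recovery argues against a requirement only if SIRT1 stays near background and acetylation stays high. Otherwise, the next step is a knockout or inhibitor, checked in the same way.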